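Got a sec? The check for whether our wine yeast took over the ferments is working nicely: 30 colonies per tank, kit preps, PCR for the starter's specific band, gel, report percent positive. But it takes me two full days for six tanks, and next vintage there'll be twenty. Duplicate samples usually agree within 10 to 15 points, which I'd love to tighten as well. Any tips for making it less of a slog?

Drop the kit preps first, as colony PCR should do for this. Put a pinhead of fresh colony in 20 to 30 µl of 20 mM NaOH, heat at 95°C for ten minutes, spin, and use 1 µl per 20 to 25 µl reaction. Work in 96-well plates with a multichannel and direct-load master mix. Include a general yeast amplicon of a different size so that failed lysates aren't scored as wild yeast, and compare one tank against your kit method.

Your duplicates are already as good as 30 colonies allow. At 70% starter, sampling alone gives a standard error of about eight points, and halving that takes 120 colonies. I'd keep 30 for clear results and pick more only for borderline tanks.

For twenty tanks, it's also worth trying to skip colonies altogether. Extract DNA from one washed pellet per tank and measure the starter marker against a single-copy Saccharomyces gene, which gives the starter's share of Saccharomyces. By qPCR, that's about a day's work and good for spotting failed takeovers, though it won't reliably separate 80% from 95%. Digital PCR is the better choice for tighter numbers. Either needs a short amplicon and checking against known mixtures before vintage.

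Sample during active fermentation, since DNA from dead cells counts too, and freeze spare samples in glycerol so that you can plate any surprises later.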